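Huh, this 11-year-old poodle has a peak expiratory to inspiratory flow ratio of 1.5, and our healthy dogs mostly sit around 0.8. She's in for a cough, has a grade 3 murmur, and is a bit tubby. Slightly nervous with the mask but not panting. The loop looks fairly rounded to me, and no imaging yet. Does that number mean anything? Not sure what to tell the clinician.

It may well, though it isn't a diagnosis. In an older, small, coughing dog, check for severe bronchial collapse (bronchomalacia). Affected dogs can push most of the breath out quickly, raising the ratio, then finish with a long, slow tail. That tail moves little air, so the loop can still look rounded.

Plot flow against time for five to ten steady breaths, ending each expiration at the next sustained inspiration. Measure the time from flow falling below 25% of its peak to the end of expiration, and divide by total expiratory time. A median above about 0.14 is suspicious, and severe cases typically exceed half. The cutoff is provisional and may not distinguish other causes of cough, and a normal result doesn't exclude collapse.

Also look at the two peaks separately, against healthy dogs of similar size. A high expiratory peak without a tail suggests tension, or coughs and sighs among the selected breaths. A low inspiratory peak with a prolonged inspiration or plateau suggests dynamic extrathoracic obstruction, such as cervical tracheal collapse, which is plausible in an older, overweight small poodle. Laryngeal disease is another possibility, especially with stridor or a changed bark.

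I'd repeat it after ten minutes of settling, with her standing, her neck neutral and her collar off. Make sure the mask seals without pressing on her nostrils, rezero, and confirm that inspiration and expiration are labelled correctly. Take two or three runs, and check that inspired and expired volumes agree within about 10%. A leak, drift or resting pause can imitate a tail. If the ratio falls into your healthy range with no tail, I'd put the first result down to the recording.

She needs imaging either way, because this ratio can't tell you whether her heart contributes to the cough. You could tell the clinician: "Her expiratory to inspiratory peak flow ratio was 1.5, against our usual 0.8. She was nervous, so it needs repeating. If it persists, it could indicate bronchial collapse, especially with a long expiratory tail, or upper airway narrowing. I'd suggest neck and chest radiographs, echocardiography for the murmur, and fluoroscopy or bronchoscopy if collapse is still suspected."

Meanwhile, have the owner count her sleeping breaths. A rate consistently above 30 per minute needs prompt review.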